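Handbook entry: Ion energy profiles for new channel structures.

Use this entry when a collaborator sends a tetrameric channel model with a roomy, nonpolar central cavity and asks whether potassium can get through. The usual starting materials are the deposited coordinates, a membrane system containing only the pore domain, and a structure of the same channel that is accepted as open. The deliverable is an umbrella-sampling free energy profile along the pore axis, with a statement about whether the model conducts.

The customary setup restrains the backbone in every window to help convergence, but this can erase the barrier you are looking for. A cavity may lose its water only after the inner helices shift together. Held apart, they offer the ion an easy, hydrated path, however mobile the side chains are.

1. Prepare both structures identically, because the open one is your reference. Minimize, then restrain the backbone at 1000 kJ/mol/nm² for about 50 ns so that water fills the cavity.
2. Delete all protein position restraints. This step matters most. Simulate without voltage for at least 200 ns, continuing until water count, opposing Cα distances, lining side-chain orientations and hinge hydrogen bonds stop drifting.
3. Rule out damage. Accept compaction only if it is small, recurs in independent runs, spares the control and preserves the tetramer.
4. Look for lipids between subunits, since they can dry or collapse a pore. If they intrude, add cavity dummy atoms that weakly repel only tail carbons. Verify that hydration and current match unmodified runs without intrusion, and record the entry.
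5. Seed the windows from relaxed frames. Bias the ion relative to the filter and leave the helices free, or the original problem returns. Check convergence, because wetting can be slow.
6. Test conduction directly with five to ten unrestrained 1 µs runs in 1 M KCl. Apply 300 mV divided by box height as the field, and divide net transferred charge by time.
7. Report "non-conducting" when hydration and current are both well below the reference. Some water normally remains. Confirm similar hydration at 150 mV and 0.15 M salt, so that the verdict does not depend on harsh conditions.
8. Describe deposited and relaxed conformations separately. Experience covers few channels, so consider a helix-restrained repeat to measure the effect in yours.

This procedure does not prove a physiological closed state, and it may leave filter or bundle-crossing gates unresolved.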